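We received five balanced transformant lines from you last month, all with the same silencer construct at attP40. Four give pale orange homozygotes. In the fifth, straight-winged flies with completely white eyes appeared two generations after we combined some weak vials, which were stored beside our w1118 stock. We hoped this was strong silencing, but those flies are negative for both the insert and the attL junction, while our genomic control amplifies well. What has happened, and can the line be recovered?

The fifth line was most likely contaminated with w1118 when the vials were combined. A silenced insert would still amplify, so losing both insert and junction with a good genomic control means those flies lack the transgene. The timing fits too, because a stray chromosome can become homozygous in two generations.

The line is probably recoverable if any flies still have eye color. Set up five to ten single males with pigmented eyes, each with virgins from a white-eyed second chromosome balancer stock, such as w; Sco/CyO. Once larvae appear, test each father for insert and attL. Curly wings alone won't identify carriers, since CyO may now sit over a w1118 chromosome.

From a positive father, take one pigmented, Curly, non-Sco son and cross him to the balancer stock again. Intercross his pigmented, Curly, non-Sco offspring, then confirm that their straight-winged progeny are PCR positive. Expect pale orange eyes, as in the other lines. Allow about six weeks at 25°C.

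If no pigmented flies remain, test some Curly flies by PCR before discarding the stock, or ask us whether we still have a backup. You can also simply carry on with the other four, since the same construct at the same site should be equivalent. Check those by PCR once, and keep duplicate vials of each, expanding weak ones separately.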